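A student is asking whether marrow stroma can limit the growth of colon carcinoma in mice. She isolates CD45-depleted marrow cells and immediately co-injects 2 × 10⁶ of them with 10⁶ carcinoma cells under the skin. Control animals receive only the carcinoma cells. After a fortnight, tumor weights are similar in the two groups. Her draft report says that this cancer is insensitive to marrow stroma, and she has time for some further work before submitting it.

The stromal cells outnumber the carcinoma cells two to one.

**Why does that undermine her conclusion?**

Fresh marrow stroma can suppress less as its dose rises. An effect that is plain at one stromal cell per ten tumor cells may be small at matched numbers and missing at her ratio. She can say only that she detected no suppression at the dose she used.

**What should she do next?**

She should cut the stroma twentyfold, to 10⁵ cells, while retaining 10⁶ carcinoma cells and the same isolation. That group versus tumor alone is her primary comparison, within a series of ratios of 0, 0.1, 1, and 2. She needs roughly twelve mice for each and tumor weights at two weeks. Using fewer carcinoma cells with her original stromal dose would push the ratio even higher.

**Can she count on the lower dose working?**

She cannot, because the dose pattern comes from a single melanoma model and other laboratories report mixed outcomes. She must titrate for colon carcinoma, perhaps adding 0.03, and verify the best ratio in a separate cohort.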